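When does a bigger number mean more of the thing I care about? I've been reading that single cells can gain buoyant mass faster on entering mitosis, which sounds like a burst of biosynthesis. But the excess can accompany swelling, possibly because ions flow in, and the instrument weighs those too.

Then there are stool cultures fed digested foods. Acids from the digest can survive dialysis, nobody knows why, and a water control has none of them. Subtracting that control at the end credits bacteria with acids they never made. In each case a second source swells the total, unseen by the obvious comparison.

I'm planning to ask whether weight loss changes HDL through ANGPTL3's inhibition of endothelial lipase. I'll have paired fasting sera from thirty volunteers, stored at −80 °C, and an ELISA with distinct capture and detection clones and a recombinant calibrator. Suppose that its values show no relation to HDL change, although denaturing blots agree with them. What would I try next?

My ELISA adds up every form carrying its epitopes, and the blot pulls assemblies apart, so their agreement says nothing about form. Trimer is my biosynthesis, and monomer my carried-over acid. Most serum ANGPTL3 appears to be full-length monomer that can't inhibit the lipase, while my calibrator is mostly trimer. I'd be overstating the active pool, and might abandon a real relationship if weight loss shifts the proportions.

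A baseline rescues the fermentations, but subtracting mine wouldn't help, since monomer can change between visits too. I need to measure trimer itself. I'll put the same N-terminal monoclonal on both sides of the sandwich, so that capture uses up a monomer's one epitope. Before spending patient samples, I'll separate pooled serum on Superdex 200. I should see one early peak that rises with added wild type and barely responds to monomeric L124A. If so, I'll reanalyse HDL against trimer and calculate the trimer-to-total ratio at each visit.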